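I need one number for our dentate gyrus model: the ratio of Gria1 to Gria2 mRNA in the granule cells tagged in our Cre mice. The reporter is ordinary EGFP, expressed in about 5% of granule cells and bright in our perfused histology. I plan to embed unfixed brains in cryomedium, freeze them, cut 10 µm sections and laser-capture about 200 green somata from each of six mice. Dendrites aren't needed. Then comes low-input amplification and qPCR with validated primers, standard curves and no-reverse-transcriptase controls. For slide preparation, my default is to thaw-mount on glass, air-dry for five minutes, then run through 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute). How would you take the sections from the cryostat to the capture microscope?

The ratio only means something if I can tell which somata are tagged, so I need fluorescent EGFP still inside its original cells at capture. The bright histology comes from perfused tissue, where fixative presumably crosslinked the protein in place before cutting.

Ordinary EGFP is small, soluble and unanchored. Freezing unfixed tissue damages membranes, and a 10 µm section cuts open most granule somata, which are about that wide. On thaw-mounting, EGFP can spread through the melted film, crossing a cell diameter in seconds. The 75% ethanol may wash out more, and full dehydration tends to quench what remains. I therefore expect tagged cells to be dark or lost in a haze. With 95% of granule cells untagged, picking from that haze could give me mostly neighbors, and the qPCR controls would all still pass.

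Could I rescue this on the slide? Going straight into cold absolute ethanol or skipping the solvents would reduce washout, but neither prevents leakage during the thaw. Fixing after mounting has the same weakness. The dependable time to immobilize EGFP is before freezing.

That costs RNA quality, because formaldehyde crosslinks and modifies it. Still, 200 partial somata should contain hundreds of picograms or more, which ought to be workable with crosslink reversal, random-primed amplification and short amplicons. Unequal damage to the two transcripts remains a risk that standard curves would not reveal.

So I would change the preparation before the cryostat. I would perfuse with RNase-free 2–4% paraformaldehyde, post-fix briefly, cryoprotect in cold RNase-free sucrose and freeze. Then I would mount 10 µm sections, dehydrate quickly through the ethanols and xylene away from light, and capture promptly into a proteinase K extraction designed for fixed tissue. Before committing six mice, I would confirm in one that individual green somata remain distinct on the capture microscope after dehydration, and compare the Gria1 to Gria2 ratio in its bulk granule layer with that from an unfixed littermate.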